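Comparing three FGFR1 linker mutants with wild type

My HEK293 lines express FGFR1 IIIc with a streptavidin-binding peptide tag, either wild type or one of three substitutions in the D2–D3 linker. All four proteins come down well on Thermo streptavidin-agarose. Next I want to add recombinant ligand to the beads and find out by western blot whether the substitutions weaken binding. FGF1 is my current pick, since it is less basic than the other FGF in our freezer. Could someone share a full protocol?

Best answer: The most important change is to start with FGF2. Although it is more basic, it gives receptor-dependent recovery on this resin, whereas FGF1 can stick strongly to the beads themselves. Net charge does not reliably predict background.

That sticking could hide the defects you are looking for. Boiling puts bead-bound and receptor-bound ligand into the same band, pushing every mutant-to-wild-type ratio toward one. If background equals the specific wild-type signal, a dead mutant appears half active. Once background dominates, subtraction will not rescue the comparison.

1. Lyse about two million cells per sample in 50 mM Tris pH 8.0, 150 mM NaCl, 1 mM EDTA and 0.1% Nonidet P-40 with protease inhibitors. Sonicate briefly and clarify.
2. Incubate the lysate with equilibrated resin for one hour at 4°C. Wash with lysis buffer, then PBS.
3. Prepare an equal volume of empty resin and handle it identically.
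4. Add 5 µg FGF2 to every tube, including the empty resin, and incubate for one hour at 4°C. You do not need to add heparin.
5. Wash with lysis buffer containing 0.3% Nonidet P-40, followed by PBS.
6. Elute in Laemmli buffer and probe for FGF2 and FGFR1.

Run wild type and empty resin first. The empty lane should contain much less ligand, and that contrast should guide your resin volume and number of washes. Then include the mutants and calculate:

Binding = (FGF2 on receptor beads − FGF2 on empty beads) / captured FGFR1.

If a mutant matches wild type, titrate downward before calling its affinity normal. In 500 µL, this dose is roughly 600 nM and could saturate both receptors.

The recipe is a working starting point with little validation behind it, and the FGF1 background remains unexplained. Should you need FGF1 later, first test it alone against different supports and blocking conditions.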